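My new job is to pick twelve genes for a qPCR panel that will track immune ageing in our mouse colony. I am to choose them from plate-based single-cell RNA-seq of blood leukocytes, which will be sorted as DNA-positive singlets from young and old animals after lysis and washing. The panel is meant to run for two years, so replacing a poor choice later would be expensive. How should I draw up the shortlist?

I should score every well for globin before ranking a single gene. Haemoglobin RNA can persist through this preparation, perhaps in two wells out of five, though that share may not be typical. If it consumes more reads in one age group, simply taking the top twelve hits could commit us to tracking an artefact.

The score is the mean of log(normalised CPM + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Next to it go the raw globin total and its percentage of all counts, which tell me whether a positive matters. Viewing these by age, animal and plate will expose any confounding.

With only traces, or a handful of affected wells, I can rank after normal QC. With plenty of globin in many wells, I'll hold on to those that are clearly leukocytes and have enough other reads, as dropping them would waste much of the data. I can't assume a globin covariate fixes things, so I'll produce one ranking with it and one without, then recheck the age effects using only wells free of globin. I'll order primers for the twelve strongest genes supported each way.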